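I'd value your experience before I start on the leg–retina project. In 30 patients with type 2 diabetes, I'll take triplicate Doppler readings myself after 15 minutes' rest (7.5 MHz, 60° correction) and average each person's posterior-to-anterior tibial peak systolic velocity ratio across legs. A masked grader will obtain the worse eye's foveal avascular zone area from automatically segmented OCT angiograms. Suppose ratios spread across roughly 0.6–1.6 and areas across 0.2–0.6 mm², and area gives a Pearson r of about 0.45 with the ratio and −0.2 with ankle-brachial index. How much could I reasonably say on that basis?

Let's walk through what touches the patient. Cold gel can constrict distal vessels, probe pressure can narrow a superficial artery, and an ankle cuff leaves brief hyperaemia. Shared effects largely cancel in our ratio, and we can limit the rest with a light touch and by scanning before inflating cuffs. Angle error doesn't cancel, since five degrees at 60° shifts velocity by roughly 15%. Still, that is modest against ratios of 0.6–1.6, and to create our correlation it would have to track foveal area. Provided we scan without knowing the eye findings, it mostly weakens the association.

At the eye, macular oedema can mislead automatic segmentation, and axial length changes the image scale. Ordinary scaling errors of roughly 10–20% can't explain a threefold spread in area, and our grader can catch gross outlining failures.

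The cuff has another limitation, because calcified diabetic arteries resist compression and inflate the ankle-brachial index. Its weak correlation therefore wouldn't show that leg disease is unrelated to the retina.

Now we write up the numbers. With 30 patients, r = 0.45 gives p of about 0.01 and a 95% interval of roughly 0.11 to 0.70. For −0.2, the interval is roughly −0.52 to 0.17.

We can reasonably report a moderate, preliminary association between a higher tibial velocity ratio and a larger foveal avascular zone, accounting for about a fifth of the variance. We haven't shown that the ratio outperforms the ankle-brachial index, predicts an individual's retinal state, or is independent of age and diabetes duration.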